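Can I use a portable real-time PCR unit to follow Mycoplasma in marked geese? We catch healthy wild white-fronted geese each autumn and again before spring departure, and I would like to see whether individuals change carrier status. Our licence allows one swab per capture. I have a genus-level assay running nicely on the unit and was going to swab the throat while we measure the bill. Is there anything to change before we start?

Switch to cloacal swabs, and use them at every capture. That matters far more than the instrument. The throat habit comes from chickens and other birds with airway mycoplasmas, whereas those of geese are associated with the cloaca and reproductive tract, even in perfectly well wild birds. Throat swabs could overlook something like nine carriers in ten, leaving you with long runs of misleading negatives.

I would work as follows.

1. While the bird is restrained, gently pass a sterile synthetic swab 1–2 cm into the vent. Roll it on the wall so that you collect more than droppings.
2. Put it in PCR-compatible medium in a cool box, and get it to −20 °C or lower the same day.
3. Screen with a genus-specific 16S rRNA assay and an internal amplification control. Faecal material can inhibit PCR, so a negative with a failed control needs repeating.
4. Run species PCRs on the positives, starting with M. anserisalpingitidis, the likeliest find, and then M. anseris, M. anatis and M. cloacale.
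5. Sequence the 16S product of anything left unidentified, since it may be an unnamed goose Mycoplasma. If your real-time product is very short, amplify a longer stretch for this.
6. Verify a few M. anserisalpingitidis calls by partial rpoB sequencing.
7. For each season, give positives over birds tested, keeping host species and swab sites separate.

Bear in mind that the support for this is modest and mostly from dead birds, so rates in live ones may differ and may shift over the winter. Ask whether your licence could cover both sites in a few geese, then see which site more often gives the only positive. Also, a bird that turns positive has shown you only that DNA is now detectable. That alone does not establish illness or spread from a flockmate.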